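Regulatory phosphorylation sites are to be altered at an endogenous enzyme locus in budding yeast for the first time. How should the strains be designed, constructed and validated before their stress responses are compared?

I'd make markerless substitutions at the native locus with CRISPR-Cas9, preserving the promoter and terminator. Use one background, preferably prototrophic, and make alanine mutants for each serine or threonine site plus the combined mutant. At untested serines, make glutamine too. Alanine is usually fine but can inactivate an enzyme, and glutamine, being polar, may preserve activity. Asp or Glu versions are useful, but often mimic phosphate poorly. Include a deletion, if viable, and a wild type taken through the same editing.

Choose a guide cutting within about 20 bp of the site. Transform by lithium acetate with a few hundred nanograms of Cas9/guide plasmid and about 1 µg of donor carrying 40 to 60 bp homology arms. Add a silent change that destroys the PAM, including it in the wild-type control. For widely spaced sites, use a synthetic fragment, or insert URA3 and replace it using 5-FOA selection.

Sequence the whole gene with primers outside the donor, lose the plasmid, and keep three independent isolates per genotype. Check growth on glycerol to exclude petites. Confirm protein abundance, basal activity and unstressed growth, since a damaged enzyme can masquerade as a regulatory mutant. Before looking at stress responses, choose whichever substitution keeps basal activity near wild type, unless resting activity itself needs that phosphate. Verify loss of phosphorylation by Phos-tag or phospho-antibody, quenching cultures directly in TCA because centrifugation can trigger stress signaling.

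Pilot the stress dose on wild type, then compare log-phase cultures on three separate days. Confirm any key phenotype by reverting the mutation.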